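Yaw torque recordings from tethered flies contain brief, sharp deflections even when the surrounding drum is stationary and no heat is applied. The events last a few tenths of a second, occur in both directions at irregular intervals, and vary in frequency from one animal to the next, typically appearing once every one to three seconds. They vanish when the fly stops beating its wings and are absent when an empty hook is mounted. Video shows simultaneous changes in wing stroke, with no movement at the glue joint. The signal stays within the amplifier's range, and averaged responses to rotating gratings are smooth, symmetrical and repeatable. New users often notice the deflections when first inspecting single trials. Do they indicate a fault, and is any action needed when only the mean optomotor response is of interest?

No, these are normal torque spikes, the tethered counterpart of the rapid turns, or saccades, of free flight. Flies produce them spontaneously, and the duration and rate described are typical. The accompanying wing stroke changes, stable glue joint and quiet empty hook all support a behavioral origin.

No correction is needed for the mean optomotor response, and ordinary practice is sufficient:

1. Keep the spikes in the data. Their direction and frequency can change with the stimulus, so they form part of the response, and removing them can bias the mean.

2. Average repeated trials within each fly, typically five to ten per direction, and then average across flies. The smooth, repeatable averages suggest that the present number is already adequate.

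3. Apply the usual exclusions, such as trials in which flight stops. Frequent spikes alone are no reason to reject an animal.

A labeled single trial displayed beside its average is a useful way to show new users what a healthy recording looks like.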